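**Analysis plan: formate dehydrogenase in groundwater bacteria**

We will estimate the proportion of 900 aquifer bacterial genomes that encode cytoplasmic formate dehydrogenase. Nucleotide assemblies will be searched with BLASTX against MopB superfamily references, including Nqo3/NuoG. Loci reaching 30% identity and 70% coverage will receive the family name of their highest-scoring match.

These names will be provisional, because apparent NuoG subunits lacking the metal ligand can be classed as formate dehydrogenase despite NuoG references. Since evidence is scant and the rate unknown, we will record how many hits lack the ligand.

Every hit, irrespective of score, will be translated and aligned with references, a cheap precaution of unproven benefit. Sequences incomplete between the N-terminal iron-sulfur cluster and the ligand site will be set aside. Only hits with cysteine or candidate selenocysteine (in-frame UGA) at that site will count toward prevalence.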